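A susceptible target looks resistant when the material around it holds back the agent applied. In antibiotic screens, luminous bacteria set in agar can die directly above a producing colony yet keep glowing at the well's edge, probably because hydrophobic antibiotics spread poorly through the gel. The producer is missed, although its antibiotic works.

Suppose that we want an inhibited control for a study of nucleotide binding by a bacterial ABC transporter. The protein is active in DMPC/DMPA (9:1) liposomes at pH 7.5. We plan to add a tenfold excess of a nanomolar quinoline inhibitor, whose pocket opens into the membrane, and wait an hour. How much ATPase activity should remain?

This agent also has to travel through an intervening material. The bilayer corresponds to the agar, and the working transporters to the glowing rim. The supposedly inhibited control could therefore be mostly active.

Expect activity near that of untreated protein. This inhibitor can need about 300 molecules per transporter in DMPC/DMPA, against 10 in native-like POPE/POPG, possibly because it enters the former poorly. Agar can be replaced with broth, but these samples need a bilayer, so change its composition. Reconstitute in POPE/POPG (4:1) as well, titrate both preparations from equimolar to at least 300-fold, and run the study in the mixture that permits inhibition at a low dose.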